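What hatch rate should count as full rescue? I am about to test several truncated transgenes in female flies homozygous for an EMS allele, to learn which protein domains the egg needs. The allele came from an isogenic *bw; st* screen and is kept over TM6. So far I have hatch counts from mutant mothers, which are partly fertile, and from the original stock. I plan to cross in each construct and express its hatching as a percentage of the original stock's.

First establish which failure needs rescuing. That parent can lose around half its eggs, apparently before completing mitosis 1. Crossing in a construct could cover the background defect and make a useless truncation look functional. Evidence on this stock is limited, so measure yours.

Mate parental females, mutant/TM6 sisters and mutants to the same wild-type stock. Sisters alone could exaggerate the deficit by masking recessive background problems. If the controls hatch differently, DAPI-stain at least 150 eggs per cross, fixed about 50 and 90 minutes after laying. Score cycle as 1 + log2(nuclei), using peripheral nuclei beyond cycle 8.

Run an ordinal logistic regression on genotype and time, with Holm correction of the three comparisons. Repeat after excluding the background's arrest stage from every group, and report both fits and the fractions excluded.

If the controls then match and mutants lag both, define rescue as removing that lag, checked against siblings lacking the construct. If both defects strike the same stage, outcross before comparing domains.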